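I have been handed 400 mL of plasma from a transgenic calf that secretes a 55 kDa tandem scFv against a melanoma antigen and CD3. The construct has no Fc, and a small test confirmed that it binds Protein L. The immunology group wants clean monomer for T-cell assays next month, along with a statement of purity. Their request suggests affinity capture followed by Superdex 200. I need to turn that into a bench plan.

Those two columns would make the product look purer than it is. Charts say Protein L ignores bovine immunoglobulin, yet plasma eluates can contain bovine IgG, albumin–product complexes and a roughly 50 kDa kappa-chain species that travels with the monomer. Because my product lacks an Fc, I can subtract the IgG with Protein G.

1. I will precipitate at 50% ammonium sulfate saturation and redissolve in PBS, keeping most product and shedding most albumin. At 30%, I could lose over half the product.
2. I will capture on Protein L, wash, elute with acid, neutralize and exchange into PBS at pH 7.2.
3. After checking that the product does not bind Protein G, I will pass the eluate over it and **keep the flow-through**. Protein A is a poorer choice because it can bind VH3-family fragments.
4. I will measure IgG by ELISA, calculate removal as 1 − (IgG mass after / IgG mass before), and check product recovery. Roughly nine tenths should go, but that expectation rests on limited evidence.
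5. I will separate aggregates, dimer and monomer on Superdex 200.
6. Before pooling, I will silver-stain about 500 ng of each fraction on nonreducing 8% gels to resolve 50 from 55 kDa. On reduction, disulfide-linked light-chain dimers should fall to about 25 kDa while product stays near 55. Nonreduced albumin runs nearby, so I will blot for both albumin and product.
7. I will pool the cleanest monomer fractions and exclude the dimer shoulder, since albumin complexes mostly elute early.

My purity statement must rest on those assays, because a symmetrical peak can hide kappa chains. If they persist, I will ask the immunologists to test for interference with antigen-negative cells. Low-salt running buffer is an unproven fix, so I will not count on it.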